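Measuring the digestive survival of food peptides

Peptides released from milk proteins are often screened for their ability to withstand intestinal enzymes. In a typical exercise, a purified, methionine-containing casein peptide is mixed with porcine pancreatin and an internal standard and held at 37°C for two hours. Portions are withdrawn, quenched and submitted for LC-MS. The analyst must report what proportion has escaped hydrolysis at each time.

Most analysts first plot the peak at the original mass. This overstates hydrolysis whenever methionine oxidizes, because unbroken chains, sometimes nearly half of those present, now appear 16 Da heavier per oxygen. A pancreatin-free blank is an unsafe correction, as it may oxidize to a different extent.

Instead, acquire the ions of both original and oxidized full-length peptide in every portion. Total their areas, divide by the internal standard area, and express the result as a percentage of its initial value. This figure describes backbone survival, and biological activity requires a separate test.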